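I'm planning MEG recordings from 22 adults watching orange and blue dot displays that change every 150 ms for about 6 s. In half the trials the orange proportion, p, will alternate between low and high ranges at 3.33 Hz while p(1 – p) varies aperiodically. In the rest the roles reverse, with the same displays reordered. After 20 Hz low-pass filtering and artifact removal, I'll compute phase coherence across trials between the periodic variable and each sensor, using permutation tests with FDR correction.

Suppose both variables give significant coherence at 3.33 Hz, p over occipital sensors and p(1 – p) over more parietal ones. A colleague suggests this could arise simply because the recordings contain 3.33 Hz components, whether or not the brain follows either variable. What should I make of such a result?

I first ask what could supply 3.33 Hz activity with a consistent phase. Background rhythms have power there, but their phase relative to the stimulus varies between trials. Their coherence falls roughly as one over the square root of trial count, about 0.1 for 100 trials, and a null that randomises phase accounts for that floor.

Could the display changes supply it? They arrive at 6.67 Hz, producing that frequency and its multiples. A response at half that rate needs something to distinguish alternate displays. The onset transient could contribute, but it occupies only one or two of about 20 cycles and is easily trimmed. Spontaneous grouping into pairs would need to hold its phase across trials, and would not readily explain different topographies from the same displays reordered. The 20 Hz filter cannot create the locking either.

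I would therefore read the result as evidence that brain activity follows both the alternation in p and the alternation in p(1 – p), or a closely related quantity such as distance from an even mixture. Merely containing 3.33 Hz components does not explain it. The occipital and parietal patterns suggest different generators, which I would confirm by comparing the topographies directly.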